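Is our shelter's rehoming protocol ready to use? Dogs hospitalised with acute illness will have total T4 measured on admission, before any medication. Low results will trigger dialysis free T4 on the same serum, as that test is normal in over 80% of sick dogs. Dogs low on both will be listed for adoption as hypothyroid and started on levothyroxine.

Hospital drugs can't distort these results, since you sample first. The weakness is that your second test goes only to those who failed a related first one, yet its reputation comes from testing everyone. Whatever depresses one measurement can depress the other, so their agreement confirms less than it seems to. Illness can lower both forms of T4, and the 80% is helped by dogs with normal total T4. You could commit euthyroid dogs to lifelong tablets.

Change the protocol before starting. Of sick euthyroid dogs with low total T4, between 41% and 97% have normal dialysis free T4, so you might mislabel very few or more than half. The evidence is mixed, varies with measurement conditions and remains unexplained, so have your laboratory tell you its rate for such dogs. Record double-low results as "thyroid status unresolved", and repeat both tests after recovery, two to four weeks after discharge, before assigning a diagnosis.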